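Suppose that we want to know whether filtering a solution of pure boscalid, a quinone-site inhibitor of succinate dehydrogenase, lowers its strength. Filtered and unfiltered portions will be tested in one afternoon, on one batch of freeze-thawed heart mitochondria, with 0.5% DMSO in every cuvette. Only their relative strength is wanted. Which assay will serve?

Solvent inhibition is the familiar worry, but DMSO is equal throughout. The standard dye assay does, however, introduce a second claimant for the inhibitor's site, and sharing a limited space weakens each occupant's showing. Peptides pooled in an antibody assay well likewise lose signal, probably because they dilute one another on its surface. Added quinone thus inflates an IC50, and can distort comparisons when the inflation differs between samples.

Here the compound and enzyme are identical on both sides. Both IC50s rise by the same factor, which cancels in their ratio.

Use the ordinary dichlorophenolindophenol assay with decylubiquinone. Run both dilution series from one reaction mixture, and compare the volumes needed for half inhibition. If more filtered solution is reproducibly required, the filter is retaining boscalid.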